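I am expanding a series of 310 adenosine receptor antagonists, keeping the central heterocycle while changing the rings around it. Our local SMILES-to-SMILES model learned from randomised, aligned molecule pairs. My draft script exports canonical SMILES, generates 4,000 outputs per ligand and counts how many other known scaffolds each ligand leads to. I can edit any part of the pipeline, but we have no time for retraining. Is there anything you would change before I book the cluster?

Change the export so that each string opens with the central heterocycle. Such models seem to copy early tokens and rewrite later ones, and canonical order often places a substituent in the protected position. That can cost you most of your attainable recall.

Generate candidate strings with RenumberAtoms and canonical=False in RDKit. Match the core and inspect its positions in _smilesAtomOutputOrder, because a string rooted there may leave it immediately. For each ligand, keep one that opens with the core and finishes it earliest.

For a modest further gain, preload those core tokens as the decoder's prefix, provided they lock in no substituent and leave your variable positions open. Draw your 4,000 outputs by multinomial sampling at temperature 1.2, pruning irreparably invalid partial strings.

Score each ligand as distinct known Bemis–Murcko scaffolds recovered over those known, omitting its own from both. Average the scores and give pooled recovery separately.

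This advice rests on little evidence, so first confirm on a subset that it beats your draft on both core retention and recall.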